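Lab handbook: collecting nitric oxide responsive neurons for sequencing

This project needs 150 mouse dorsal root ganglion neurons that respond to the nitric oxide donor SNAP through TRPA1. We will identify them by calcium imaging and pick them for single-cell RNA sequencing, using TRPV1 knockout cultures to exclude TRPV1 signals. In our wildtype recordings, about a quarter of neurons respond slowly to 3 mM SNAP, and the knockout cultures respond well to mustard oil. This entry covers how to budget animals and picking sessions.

Do not budget from the wildtype rate. Deleting TRPV1 can nearly eliminate slow, TRPA1-mediated SNAP responses, possibly because TRPV1 activity helps maintain TRPA1. A strong dose of mustard oil can still work, so it offers little reassurance.

1. Define a responder. Apply SNAP for five minutes and set the threshold at the first minimum after the background peak in the fold-change histogram. Divide fast from slow onsets near one minute, checking your own latencies, because pooling them mixes the two channels.

2. Identify each component in wildtype cells. Start 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1) three minutes before SNAP. Brief blockade tests what each channel carries directly.

3. Pilot wildtype and each knockout before booking animals. This step matters most. Record amplitudes too, since counts can conceal weakened responses. Collecting k responders at rate p takes about k/p cells. The wildtype rate suggests 600, but a knockout rate near one in a hundred means 15,000. That rate is also roughly the double knockout background, so you might sequence nothing but background cells.

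4. Compare deletion with blockade. If BCTC removes fast responses and spares slow ones that the knockout lacks, suspect impaired TRPA1. Consider picking from BCTC-treated wildtype cultures instead.

5. Attempt a rescue. Pretreat for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS to activate PKA and PLC. Include untreated cells of the same genotype, and expect only partial recovery. Remember that this treatment may itself alter transcription.

6. Confirm specificity. Sensitized double knockouts should stay at background for slow SNAP responses while responding to ATP, which shows that they are alive.

Evidence for this collapse is thin, and labs using different agonists get mixed results. Many TRPV1 knockout neurons still respond to lidocaine or hemin, so agonist weakness is no guide. Base the budget on your own pilot.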